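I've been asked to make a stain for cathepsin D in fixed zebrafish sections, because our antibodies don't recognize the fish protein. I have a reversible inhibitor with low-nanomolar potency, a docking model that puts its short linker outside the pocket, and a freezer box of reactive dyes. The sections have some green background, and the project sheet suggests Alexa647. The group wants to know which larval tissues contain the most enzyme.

Far red would lower my background, but that only helps if the conjugate binds. I'm roughly doubling this molecule's size, and the docking model says nothing about the added half. The dye alone can move potency by two orders of magnitude.

I'll start with Alexa488. The case for sulfonated rhodamines comes from narrow experience with BACE1 and may not transfer, so I'll assay conjugate and parent together on the fish enzyme. Probe-only wells will reveal dye interference, and fluorescence correlation spectroscopy can check binding independently.

Then I'll calculate occupancy, c/(c + Kd), for free probe concentration c. At 200 nM, a Kd of 5 nM would fill nearly every site, while 600 nM would fill a quarter before washing.

My pilot must use fixed sections, since live staining wouldn't establish that they work. I'll try 200 nM for 15 minutes at room temperature, with unfixed tissue alongside. If only unfixed tissue stains, I'll try labeling before fixation. I also need the signal to vanish after preincubation with 2 µM parent inhibitor, and in knockout larvae.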